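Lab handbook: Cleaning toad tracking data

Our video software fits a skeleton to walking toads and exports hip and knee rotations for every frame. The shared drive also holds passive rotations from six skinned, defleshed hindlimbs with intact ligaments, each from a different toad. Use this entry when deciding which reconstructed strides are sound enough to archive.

1. Flag frames outside the passive range, but never delete them on that basis alone. Real amphibian walking can run some 20° past cadaver limits, so automatic trimming may erase normal movement. That figure is poorly established and must not become a cutoff.

2. List each limb's endpoints with all three angles, stopping torque and nearby sample coverage. Equal excursions can conceal shifted ranges, and gentle handling leaves margins unexplored.

3. Score flagged frames by arccos((trace(AᵀB) − 1)/2), with A the frame's rotation matrix and B the nearest passive one. This avoids Euler-angle distortion.

4. Score each cadaver against the remaining five. Individuals can differ by tens of degrees, and a similar excess does not establish tracking error.

5. Check complete strides against biplanar X-ray recordings of live toads wherever possible. This matters most, because it shows which poses toads really adopt.

6. Remove fits with intersecting bones, separated joints or excesses far beyond credible variation. Archive the others with their flags, supplying both measured-limit and widened-limit fits so users can see the effect.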